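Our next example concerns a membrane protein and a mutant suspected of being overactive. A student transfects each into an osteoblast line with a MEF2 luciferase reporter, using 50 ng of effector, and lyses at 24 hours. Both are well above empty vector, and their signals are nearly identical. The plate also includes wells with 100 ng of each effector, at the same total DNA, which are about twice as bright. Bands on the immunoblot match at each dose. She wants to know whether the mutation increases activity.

When should similar signals make us hesitate? They are misleading when overexpression has driven the response as high as it can go. The stronger protein stops gaining, the weaker one draws level, and a real difference disappears. In that case, we would harvest earlier or use less plasmid.

Now look at her brighter wells. Doubling the plasmid roughly doubles the output for both proteins, in these cells and at this very harvest time. At 50 ng, then, the assay has room to register extra activity, and a substantially stronger mutant would have shown itself. Her 24-hour reading is sound, and she has no need to repeat it on a shorter schedule.

She should carry out the ordinary analysis. She divides each 50 ng signal by the empty vector signal, divides the mutant's fold induction by the wild type's, and estimates uncertainty from independent transfections. Because protein levels match, she can report no detectable increase in activity on this reporter in this line, stating the dose and the time.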